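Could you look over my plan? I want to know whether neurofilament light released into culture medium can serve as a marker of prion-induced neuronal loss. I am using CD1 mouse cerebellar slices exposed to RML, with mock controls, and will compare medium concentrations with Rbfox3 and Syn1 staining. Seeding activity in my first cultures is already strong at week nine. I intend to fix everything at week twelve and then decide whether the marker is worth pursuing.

A week-twelve result could make you discard a good marker because there was no measurable loss for it to report. Wild-type slices can follow roughly the live mouse's timetable. Expect RML load to level off around week 11, but detectable degeneration only from about week 20.

1. Harvest infected and mock slices on days 28, 56, 84, 112, 140 and 168. Put most replicates on the last two dates and make day 168 primary. Save medium before each harvest, always at the same interval after feeding.

2. Reserve at least 24 weeks of incubator space. Healthy slices can survive this long, but start a backup batch because poor ones may die midway. Three weekly 1 mL changes take 72 mL per insert, before overage.

3. Locate your plateau. Fit log10 RT-QuIC seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Cross-check with protease-resistant prion protein, since the measures can diverge late, and provisionally allow nine to ten more weeks for degeneration.

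4. Measure Rbfox3 and Syn1 area in granule layer confocal projections, averaging three fields per slice. Do not count on Gfap or Iba1 for advance warning, as culturing itself may activate glia.

5. Establish that infected slices have lost staining relative to age-matched mocks, and only then judge whether neurofilament tracks that loss. Overlap on days 84–112 is expected. Overlap at the end leaves your question unanswered.

The evidence for these dates is limited, and subtle damage could begin sooner, so keep the early medium samples. Shorten later runs only if your own staining shows earlier loss.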